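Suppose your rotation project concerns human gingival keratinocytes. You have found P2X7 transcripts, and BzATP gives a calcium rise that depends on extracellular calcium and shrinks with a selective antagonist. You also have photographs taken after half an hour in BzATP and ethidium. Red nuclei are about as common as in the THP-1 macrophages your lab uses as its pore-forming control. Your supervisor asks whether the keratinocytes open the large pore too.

Repeat the experiment with a bigger dye, TO-PRO-3, alongside the ethidium. A canonical pore passes cations up to about 900 Da, so it should admit both. Cells with more limited permeability can collect enough ethidium to match your macrophages while keeping TO-PRO-3 out, and your photographs would look just the same.

For each dye and cell type, prepare a vehicle well, an agonist well, and an agonist well containing antagonist. This time, make a movie, because a final photograph hides a late start. Take frames every few seconds for twenty minutes or more, at 37°C and steady pH. Call a cell positive once it exceeds that dye's vehicle mean by three standard deviations, and note when that happens. Ignore cells that are lifting off, since they can stain anyway.

Now, what do you tell your supervisor? Antagonist-sensitive entry of both dyes supports the pore. If keratinocytes admit only ethidium while macrophages admit both, say you found ethidium permeability but no detectable large pore under these conditions. Then extend the stimulation, in case TO-PRO-3 is merely slow.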